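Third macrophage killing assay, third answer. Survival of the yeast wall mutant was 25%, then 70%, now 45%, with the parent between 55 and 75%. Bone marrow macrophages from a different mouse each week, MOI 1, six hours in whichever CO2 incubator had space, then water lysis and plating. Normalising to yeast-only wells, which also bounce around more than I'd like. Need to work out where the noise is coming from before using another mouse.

My best bet is yeast handling and recovery, since the yeast-only wells bounce too and the mutant swings most. Clumping or sticking comes first, then water sensitivity, then the incubators.

I'll check the old raw counts to see whether the denominator drives the swings, then run both strains without macrophages on three days, in triplicate, plating at zero and six hours. Scatter at zero means dispersal or pipetting, so I'll vortex and check microscopically. Yeast left in harvested wells means scraping and pooling rinses. Lower counts from water than PBS mean testing gentler lysis. Scatter only after incubation, despite good recovery, points to growth conditions. In that case I'll check each incubator with a calibrated probe and compare both strains from 36 to 39°C, since some wall mutants grow at 37°C but stall at 38°C. I'll use one incubator regardless.

Once replicates agree within about 20%, I'll freeze one mouse's marrow in aliquots and repeat, shortening to two or three hours if outgrowth still dominates.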